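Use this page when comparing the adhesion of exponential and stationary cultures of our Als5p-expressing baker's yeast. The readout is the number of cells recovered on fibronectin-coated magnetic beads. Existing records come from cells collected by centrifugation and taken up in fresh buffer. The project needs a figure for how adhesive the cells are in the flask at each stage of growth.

1. Grow cells in synthetic medium containing 50 mM MES, pH 5.5, and never centrifuge the baseline samples. This matters most because Als5p is force-activated. Even one gently resuspended pellet can bind over half again as much, so the existing records may overstate adhesion.

2. Check density and pH on a spare aliquot, then discard it, so that handled cells stay out of the assay.

3. Swirl minimally and transfer 1 mL slowly to each tube to limit shear.

4. Add one bead per ten cells and shake for eight minutes at 170 rpm. Prolonged shaking activates cells too.

5. Capture the beads, rinse once gently, and elute for twenty minutes in 1 M NaOH. Remove the beads, since they scatter light, and convert OD600 with our calibration.

6. Include a spun and resuspended comparison, using triplicates from two cultures per stage. The effect is poorly mapped across conditions, and dividing spun by untouched counts reveals yours.

7. Approve a buffer exchange only after a mock exchange into the culture's own medium matches untouched cells. This separates handling from chemistry.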